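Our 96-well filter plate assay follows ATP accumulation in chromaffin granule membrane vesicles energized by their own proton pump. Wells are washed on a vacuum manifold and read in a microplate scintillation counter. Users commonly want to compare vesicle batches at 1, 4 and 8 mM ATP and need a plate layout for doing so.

1. Give each ATP concentration its own chloride series spanning 0 to 100 mM. One shared buffer falls short because more ATP requires more chloride.
2. Use acetate salts and creatine kinase regeneration, because sulfate, phosphate and phosphoenolpyruvate suppress transport.
3. Subtract matching concanamycin wells to remove pump-independent signal, then compare batches at each peak. Confirm the bovine starting estimates of 5 mM chloride for 1 mM ATP and 10 to 20 mM for the higher concentrations.
4. Reduce chloride if high-chloride wells fail. Their membrane potential largely persists, so boosting it will not rescue them.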